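Anyone running an immunoblot would assume that a protein appears at its predicted size. Yet the junction protein claudin-23 can run several times larger in colon cells, probably as assemblies that survive detergent. Trim the membrane to the expected region and the protein seems absent. Probing the whole lane, with a knockdown alongside, identifies it.

The general danger is that a selection made before the informative test prevents unusual positives from ever taking it.

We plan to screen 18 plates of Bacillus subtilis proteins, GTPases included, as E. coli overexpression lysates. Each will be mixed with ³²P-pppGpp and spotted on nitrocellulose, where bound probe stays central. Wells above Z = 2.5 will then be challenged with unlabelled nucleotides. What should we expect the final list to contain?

The Z cutoff trims our library as scissors trim the blot, and the challenge, like the knockdown, can identify only what remains. Expect prominent binders, many of which also bind GTP. Some selective ones may be missing, probably because GTP-binding proteins raise the background and widen each plate's spread.

Whereas the blot needs only a wider view, this assay benefits from a changed reaction. GTP in the primary screen can reveal binders that otherwise miss the cutoff, although the typical gain is unknown.

1. Pilot empty vector, a GTPase and a known selective binder. GTP should lower the first two signals and keep the third distinct.
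2. Screen all 18 plates with and without 100 µM GTP.
3. Calculate Z for each plate and condition, excluding added controls.
4. Advance wells above 2.5 in either pass, and confirm them with purified protein.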